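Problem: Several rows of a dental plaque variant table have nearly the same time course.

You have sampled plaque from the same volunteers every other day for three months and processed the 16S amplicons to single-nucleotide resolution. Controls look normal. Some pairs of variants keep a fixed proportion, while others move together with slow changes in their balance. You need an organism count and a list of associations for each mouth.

Cause: A bacterial genome often carries several 16S genes that need not be identical, so two rows may represent one organism or two. Their ratio cannot settle which. Neighbors in plaque can track each other down to counting noise, and copies within cells can show autocorrelated drift when coexisting strains carry different numbers of each.

Remedy:

1. List highly correlated pairs for each mouth. Inspect counts and relative abundances, as either uneven depth or normalization can manufacture a correlation.
2. Name both variants with a curated resource such as the Human Oral Microbiome Database, and measure how similar they are to each other.
3. Make the deciding check by querying each sequence with local BLAST against whole genomes from both named taxa and related species. Note the top full-length alignment for every variant in every genome. Collections of one representative sequence per species hide the copies you are seeking.
4. If a genome has perfect matches to both at separate loci and the rows track tightly, sum the rows. Flag any drift as a possible mixture of strains.
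5. If each variant closely matches its own taxon but differs from the other's genomes far more than their copies differ internally (usually up to about 1%), keep both rows, even with a fixed proportion. List them as possibly interacting or sharing a habitat, which correlation cannot tell apart.
6. If the variants are close but never appear in one genome, leave the question open and give the count with and without merging. Collapsed repeats in draft assemblies or an unsequenced strain could explain the absence.

Verification: For summed rows, check that the read proportions resemble the genome's copy proportions. Reconsider if either variant is ever abundant without its partner.

Limits: Oral bacteria are well covered by genomes, but treat merges in sparsely covered groups as tentative. Error rates for this procedure are unknown, and a reference strain may differ from your volunteer's. When a conclusion depends on one pair, culture and sequence isolates from that mouth.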